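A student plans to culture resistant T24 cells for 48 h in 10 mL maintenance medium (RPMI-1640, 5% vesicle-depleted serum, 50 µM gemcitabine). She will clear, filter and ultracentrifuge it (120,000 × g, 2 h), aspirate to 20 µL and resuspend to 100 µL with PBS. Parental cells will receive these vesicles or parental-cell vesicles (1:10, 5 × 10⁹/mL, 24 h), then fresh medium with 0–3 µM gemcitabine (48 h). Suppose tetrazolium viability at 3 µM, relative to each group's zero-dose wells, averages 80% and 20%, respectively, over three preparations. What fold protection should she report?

Dividing 80% by 20% suggests fourfold protection, but that assumes both sets of zero-dose wells are healthy. Only the resistant cells' medium contains gemcitabine, and the pellet is never washed, so how much drug travels with it?

The residual 20 µL at a nominal 50 µM becomes 10 µM on resuspension, and about 1 µM on the recipient cells for 24 hours. That is a third of the top test dose, which itself reduces parental viability to 20%. Even if 90% of the drug were lost during conditioning, roughly 100 nM would remain, enough to inhibit sensitive T24 cells substantially. Changing the medium will not undo this, because gemcitabine is trapped inside cells as phosphorylated metabolites and incorporated into DNA.

The resistant-vesicle group's zero-dose wells will therefore already be arrested or dying. Adding 3 µM can do little more, so viability relative to that depleted baseline could reach 80% without any protection. The parental-vesicle group starts from a healthy baseline and shows the full drop. Lower raw zero-dose absorbances in the resistant-vesicle group would reveal this.

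She should collect vesicles in drug-free medium from washed cells, wash the pellets or use size exclusion, and include cell-free maintenance medium processed by the original method as a carryover control.

She should report no fold protection from these data, and repeat the comparison with drug-free vesicles and comparable zero-dose signals.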